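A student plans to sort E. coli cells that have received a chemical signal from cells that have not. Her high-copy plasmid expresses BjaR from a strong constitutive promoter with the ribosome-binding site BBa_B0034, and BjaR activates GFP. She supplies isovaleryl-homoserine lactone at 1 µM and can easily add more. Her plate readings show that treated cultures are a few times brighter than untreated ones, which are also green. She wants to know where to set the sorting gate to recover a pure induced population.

**Question 1. What should she settle before choosing a gate?**

She should find out why untreated cells glow. If the populations overlap, a stricter gate buys purity only by discarding induced cells. Her promoter, copy number and ribosome-binding site (RBS) probably produce a huge excess of BjaR, which activates transcription without ligand and can also depress induced output. She should knock out bjaR. If the glow disappears, she should reduce BjaR expression. If it persists, she should examine the reporter promoter and readthrough.

**Question 2. If BjaR causes the glow, what should she build?**

She should cut its translation about a hundredfold by starting with BBa_B0033, nominally 1% of BBa_B0034. She should compare this with the original and with a still weaker version using an inefficient start codon, keeping GFP translation strong and constant. Leak may fall nearly tenfold while induced signal rises a few times, moving the populations apart from both sides. The first cost is a half-maximal concentration (EC50) several times to about twentyfold higher, which her plentiful inducer should cover. These sizes rest on narrow evidence, so she must check them in her strain.

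**Question 3. How does she choose the construct and then the gate?**

She should measure full dose responses and fit background-corrected fluorescence per optical density to S = b + (a − b)c^h/(EC50^h + c^h). Here c is inducer concentration, b is baseline, a is the plateau and h is the Hill coefficient. After comparing a and b separately, she should choose the highest S(c)/b at her working dose. That dose should be at least EC50 × 19^(1/h), which gives 95% of the response. She should stop weakening when this margin is lost or the ratio stops improving, and confirm that baseline is distinguishable from autofluorescence. She can then run treated and untreated samples of the chosen strain on the sorter and place the gate between them.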